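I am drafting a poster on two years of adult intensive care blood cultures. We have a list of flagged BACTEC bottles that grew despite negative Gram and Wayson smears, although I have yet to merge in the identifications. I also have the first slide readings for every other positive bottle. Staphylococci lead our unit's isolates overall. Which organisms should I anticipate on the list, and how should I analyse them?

Split the misses by organism group at each stain before predicting anything. For every group, count those found by the initial Gram (G), added by Wayson (W), and found only on plates (M). Present rescue as W/(W+M), double misses as M/(G+W+M), and composition as M divided by all groups' M.

Anticipate something like half yeasts, principally Candida albicans. Staphylococci are plentiful but almost always seen, while yeasts elude both smears frequently enough to overtake them. Evidence for that fraction is slim, so confirm it in your merged table.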